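How do you know that a molecule existed before you went looking for it? In one way of sequencing RNA ends, an enzyme copies the RNA and then hops onto a tagging oligo. Some of the resulting tags contain primer sequence, possibly because the enzyme also hops after copying the primer.

Or take a protein crystal soaked with a pure quinoline N-oxide. The map can show the oxygen on a ring carbon, although you supplied it on nitrogen, and the X-rays probably moved it. The mechanisms differ, but each time the procedure adds a species to the sample.

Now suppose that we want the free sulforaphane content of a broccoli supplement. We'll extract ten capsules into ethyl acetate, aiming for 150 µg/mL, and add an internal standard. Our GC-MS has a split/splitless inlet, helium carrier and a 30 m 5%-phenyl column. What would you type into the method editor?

Where those experiments had an enzyme and a beam, we have heat, and the species it adds is 3-butenyl isothiocyanate. That looks perfectly at home in a broccoli extract, yet it comes at sulforaphane's expense, so we could underrate the capsules.

You may want to cool the inlet and transfer line. But the sample hurries through both. At 225 °C and a 20:1 split you lose less than 1%, and the line is fine at 290 °C. Sulforaphane spends minutes in the column, and can fall apart there as the oven climbs. So stop at 150 °C, stay for about 14 minutes, until it is all out, and then go to 280 °C.

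Test this with pure standard, watching m/z 113 all the way along. Molecules born partway down the column can't arrive at their normal early time, so look for a broad hump just before sulforaphane. If you see one, lower the elution temperature.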